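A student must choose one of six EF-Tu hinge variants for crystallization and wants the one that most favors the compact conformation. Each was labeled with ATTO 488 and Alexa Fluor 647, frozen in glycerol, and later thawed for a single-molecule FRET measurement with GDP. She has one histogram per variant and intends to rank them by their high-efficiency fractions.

Every variant is represented by a single thawed aliquot.

1. Why does that matter? Freezing labeled EF-Tu, even rapidly in 25% glycerol, can add a population at efficiency 0.9–1 that resembles compact protein.

2. Doesn't identical storage make the ranking fair? No. The effect strikes unpredictably, so the winner might just be the most affected tube.

3. What should she do? She should rank freshly labeled, never-frozen samples. Each frozen backup needs a GDP check against that variant's fresh reference, and should be rejected if its excess above 0.9 surpasses fresh replicate variation.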